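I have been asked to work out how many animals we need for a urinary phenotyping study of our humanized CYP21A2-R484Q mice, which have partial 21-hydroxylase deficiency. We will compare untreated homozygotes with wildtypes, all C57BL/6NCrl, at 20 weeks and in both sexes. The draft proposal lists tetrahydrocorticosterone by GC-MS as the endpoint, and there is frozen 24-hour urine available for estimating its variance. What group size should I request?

Before calculating anything, I need an endpoint that differs between the groups. In these mice, tetrahydrocorticosterone can be undetectable even in wildtype males. A mutant cannot read lower than that, so no number of males would rescue the comparison.

The block also makes progesterone accumulate, and a tetrahydroprogesterone with three additional hydroxyl groups rises in mutant urine in both sexes. That should be my endpoint, though I must describe its structure as tentative.

I will run full-scan GC-MS on stored urine from four mice of each sex and genotype, normalize to 24-hour output, and compare this peak with pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. For each sex, I can then estimate the genotype difference, d, and standard deviation, s. For 80% power at a two-sided 5% level, I need roughly 16s²/d² mice per group, plus a margin because so few samples estimate s poorly.

The proposal cannot promise a urinary measure of male glucocorticoid output. I will size the study on the progesterone metabolite and list tetrahydrocorticosterone as support in females.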